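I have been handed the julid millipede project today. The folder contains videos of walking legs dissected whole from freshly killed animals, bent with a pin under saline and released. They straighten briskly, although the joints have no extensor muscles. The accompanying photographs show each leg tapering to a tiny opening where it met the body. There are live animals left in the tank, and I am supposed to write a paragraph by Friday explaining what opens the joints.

That tiny opening in the coxa catches my attention. It could keep hemolymph inside without a clot or clamp, so the pin may be pressurizing the leg with every bend. The videos therefore tell me only that the trunk is unnecessary. For now I can call local pressure likely, but untested.

I need fresh legs in buffered saline, from animals killed with ethyl acetate so the muscles stay flaccid. I'll film matched bends while attached, with and without squeezing the trunk, and again after detachment, noting trial order in case leakage slows them.

Then come the decisive cuts. I'll remove the coxa and retest, then isolate a joint by cutting halfway along both neighboring segments, leaving the ends open. If a fraction of a second becomes several seconds and the isolated joint stays bent, I'll write that pressure generated during flexion probably drives most of the extension. If it stays quick, I'll cut the ventral membrane, sparing the dorsal hinge, to see whether that is the spring.

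The precedent is slim, and my scissors could cause slowing too. Confirmation would take torque measurements across angles at known pressures.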